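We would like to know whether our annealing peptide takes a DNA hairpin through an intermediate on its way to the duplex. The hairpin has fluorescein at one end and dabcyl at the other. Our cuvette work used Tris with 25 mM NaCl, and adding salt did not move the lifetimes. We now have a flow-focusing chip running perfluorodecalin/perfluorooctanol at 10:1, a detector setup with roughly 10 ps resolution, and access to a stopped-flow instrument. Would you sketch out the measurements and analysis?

The decay at each channel position sums light from many droplets of the same age, so it reflects both the reaction and anything the oil interface does to the DNA. In this carrier, low salt can distort a hairpin's decay despite salt-independent cuvette behaviour. At 25 mM, you could mistake that distortion for your intermediate. Raising the salt matters most.

1. Prepare 1 µM hairpin in 150 mM NaCl, 0.2 mM MgCl2 and 25 mM Tris, pH 7.5. Aqueous detergent should not be needed. Make every aqueous feed in this buffer so that mixing cannot lower the salt.

2. Measure hairpin and annealed product, with and without peptide, on the chip and in a cuvette. Predilute peptide and DNA before combining them to prevent aggregation.

3. Compare the fitted components. As rough guides, allow 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a shared fit with reduced chi-squared below 1.1.

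4. If the formats disagree, titrate NaCl upward in both until they converge. The suggested concentration comes from just one hairpin, dye pair and oil. If salt fails, or you need low salt, try a better-passivating surfactant and revalidate. Verify peptide binding in the final buffer.

5. Send equilibrated samples down the channel and confirm that their decays do not depend on position.

6. Run the reaction, dividing distance by measured droplet speed to obtain time. Fit F = (1−α)F_start + αF_product, convolved with the instrument response. Hold the validated references fixed, each with amplitudes summing to one. This assumes that the hairpin conformers interconvert much faster than they react.

7. If systematic residuals appear and then fade, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with one τ for all curves. Here α is the product fraction, β the intermediate fraction and t the time after excitation. Your resolution can reveal a lifetime near 50 ps. Cross-check with longer stopped-flow traces, because a bright intermediate can pass for product.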